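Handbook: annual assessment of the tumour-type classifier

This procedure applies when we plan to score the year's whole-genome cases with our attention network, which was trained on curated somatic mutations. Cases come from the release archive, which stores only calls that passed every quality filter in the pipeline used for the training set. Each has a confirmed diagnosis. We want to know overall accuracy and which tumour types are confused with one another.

Score the archived calls as they stand. A classifier trained on curated mutations loses substantial accuracy when its input includes calls that failed quality filters, and one context-specific artefact can account for most of that loss. Our archive contains no failed calls, so this loss cannot occur and there is no class of rejected calls to remove.

1. List the eligible cases and exclude any patient represented in training. Familiar tumours would make performance look better than it is.

2. Retrieve each case's release file and match its identifier to the diagnosis. A mismatched record would be counted as a model error.

3. Map the diagnoses to the model's tumour categories before viewing predictions. List unsupported types separately, since the network cannot return a label it was never taught.

4. Build the input features with the same code used in training, adding no further exclusions. The calls are already fully filtered, which is the right input for prediction.

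5. Run the fixed model once on all eligible cases and record its version. Tuning it on these cases would compromise the assessment.

6. Calculate accuracy as correct predictions divided by cases scored, and give a confidence interval. Also report the fraction correct and the case count for each type, because common cancers can conceal poor performance on rare ones.

7. Tabulate confirmed against predicted types. This shows which pairs the model confuses.

8. If accuracy is poor, examine mutation burden, differences from the training cohort and any artefacts that pass the filters. These remain possible explanations in fully filtered data.

9. File the case list, predictions and tables together so that next year's assessment can be compared with this one. Report the result as the classifier's accuracy on fully filtered calls.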